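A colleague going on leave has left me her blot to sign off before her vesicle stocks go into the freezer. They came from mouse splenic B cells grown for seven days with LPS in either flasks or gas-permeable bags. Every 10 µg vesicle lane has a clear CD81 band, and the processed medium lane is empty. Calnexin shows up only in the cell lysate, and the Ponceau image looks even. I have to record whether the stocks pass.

The LPS in both sets of cultures is the detail that matters, because it makes CD81 a suitable vesicle marker. Had she grown the cells in IL-4 alone, I would have wanted CD9, since CD81 and CD63 can then go undetected in perfectly usable preparations. That concern does not apply to these stocks.

I can read her blot at face value. CD81 stands above the medium background, the vesicles show no calnexin, and the lysate proves that calnexin was detectable. I will record a pass for all of them without spending material on another tetraspanin.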